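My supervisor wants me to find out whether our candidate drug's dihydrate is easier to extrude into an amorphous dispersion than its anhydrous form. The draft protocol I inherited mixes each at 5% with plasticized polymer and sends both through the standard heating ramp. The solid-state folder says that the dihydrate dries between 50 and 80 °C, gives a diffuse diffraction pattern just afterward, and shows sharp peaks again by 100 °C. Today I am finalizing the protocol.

A quick run could wrongly tell me that the forms are equivalent. Premixed dihydrate may lose its water and recrystallize before the carrier flows, leaving me comparing anhydrous crystals with anhydrous crystals.

To give its fleeting disorder a chance, I'll melt polymer and plasticizer in the early zones, cool them to roughly 65 °C, and dose the drug separately, right in front of a strong kneading block. Both forms get identical treatment and inspection under crossed polarizers. Experience with this approach is narrow, so I won't assume that our compound benefits.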